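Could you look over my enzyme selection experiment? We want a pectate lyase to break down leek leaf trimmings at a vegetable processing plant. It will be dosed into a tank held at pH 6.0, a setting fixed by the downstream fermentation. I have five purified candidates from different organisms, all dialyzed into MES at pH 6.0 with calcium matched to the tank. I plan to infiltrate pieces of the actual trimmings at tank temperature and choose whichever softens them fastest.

Your single buffer is the right choice. It would mislead if you wanted to know what each enzyme can do at its best, because candidates with distant pH optima would be underrated. Your enzyme has to work at pH 6.0, however, and that is where you are testing. One that excels only at pH 9 is of no use in this tank, so individual buffers would not improve your decision.

1. Spin the preparations, check their concentrations, and set them all to 0.3 mg/mL.
2. Distribute comparable pieces among the treatments, balancing tough outer leaves and tender inner ones.
3. Infiltrate the candidates, with the final MES dialysate and inactivated enzyme as controls.
4. Assess softening against those controls at about five hours and at the tank's residence time. Do not count dry, dead tissue as macerated.
5. Dilute any leaders that tie, and check that poor performers have not simply lost activity during handling.

Take the fastest enzyme forward, and describe it as the best candidate for leek at pH 6.0.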